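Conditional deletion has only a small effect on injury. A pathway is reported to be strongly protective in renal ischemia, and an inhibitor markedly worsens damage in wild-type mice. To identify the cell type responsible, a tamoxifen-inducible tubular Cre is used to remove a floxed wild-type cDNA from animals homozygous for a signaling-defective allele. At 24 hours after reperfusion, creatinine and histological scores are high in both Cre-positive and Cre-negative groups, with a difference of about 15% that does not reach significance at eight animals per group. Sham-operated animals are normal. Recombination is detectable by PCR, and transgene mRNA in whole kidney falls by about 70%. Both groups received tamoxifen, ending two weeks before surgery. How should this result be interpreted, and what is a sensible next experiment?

The result is inconclusive, and my leading suspicion is that the controls already lack much of the protection. Both groups are homozygous for the defective allele, so if the cDNA restores signaling only partly, deleting it has little left to remove. Abundant transgene mRNA may yield little protein, and the defective protein may compete with it. This depends on the line and needs testing, since normal shams show only that rescue is adequate at rest. Eight animals per group could also easily miss a real 15% difference.

The next possibility is that ischemia is severe enough to put both groups near the ceiling for creatinine and histology. Incomplete deletion is less likely given the 70% fall in whole-kidney mRNA, although the vulnerable S3 segment could have been spared. Only after excluding these would I favor another cell type or an off-target inhibitor effect.

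I would next compare homozygous and heterozygous transgene carriers, each with and without Cre, all given tamoxifen. Use Cre-negative heterozygotes as the default control, checking that they respond like colony-matched wild-type mice. First establish a clamp time that produces moderate wild-type injury, often around 20 to 25 minutes bilaterally in males, with core temperature held at 36.5 to 37 °C. Use one sex and one blinded surgeon, and size the groups from your observed variance. Collect a subset at about 4 to 6 hours for pathway activation, and follow the rest with creatinine and BUN at 24 and, humane endpoints permitting, 48 hours, plus KIM-1 and histology. Before operating, stain your existing sections for a downstream target alongside a proximal tubule marker, which may already reveal weak signaling in your current controls.

If Cre-negative homozygotes signal poorly and fare worse than heterozygotes, rescue is inadequate and your original comparison understates the pathway's importance. A floxed endogenous allele or conditional knock-in is then the better model for identifying the cell type. If they match heterozygotes and deletants separate with milder ischemia, the problem was a ceiling. If signaling persists in the deletants' S3 cells, improve induction or change the driver.

If rescue and deletion both work but injury remains similar, give the inhibitor to the deletants. Further worsening would point to nontubular cells or an off-target action, which endothelial or myeloid deletion and an unrelated inhibitor can help distinguish.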